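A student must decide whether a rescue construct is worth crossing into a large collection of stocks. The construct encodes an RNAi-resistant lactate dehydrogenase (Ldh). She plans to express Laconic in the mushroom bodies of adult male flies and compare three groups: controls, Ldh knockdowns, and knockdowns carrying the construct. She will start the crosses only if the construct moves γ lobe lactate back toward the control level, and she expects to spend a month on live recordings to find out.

**1. What preparation does her decision require?**

Briefly cold-fixed brains are enough. She needs to know where the rescue group falls relative to the other two, and Laconic still reports genotype differences in adult male mushroom bodies after fixation. Live recordings would add dynamics that her decision does not use. She should match genetic backgrounds, dissect in PBS, fix in ice-cold 4% paraformaldehyde for 30 to 45 minutes, and mount. All three groups must be handled identically, or a difference in preparation could be mistaken for rescue.

**2. How should she obtain and read the measurements?**

She should excite at 458 nm and capture three channels at once: donor at 480–500 nm, acceptor at 525–545 nm and autofluorescence at 595–615 nm. Linear unmixing corrects for background and autofluorescence. She then averages YFP/CFP over each lobe in a single 1 μm slice through its widest part.

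Lactate binding reduces FRET, so Ldh knockdown raises the γ lobe ratio, and a working rescue should bring it back down. Plotting CFP/YFP would reverse these directions. To control for a uniform optical artifact, she should also measure the Ldh-poor α lobes, which the knockdown does not detectably change, and Pyronic brains, in which it lowers the γ lobe ratio.

**3. Suppose the rescue group's Laconic ratio lies well below the knockdown's and close to the control's, with Pyronic also returning toward control. What should she conclude and do?**

The construct reverses the knockdown's effect on lactate as measured in fixed tissue. Saying that it restores resting lactate would require a matching result in living flies, because the lactate might be made during dissection and early fixation. Her choice of construct holds either way, since both explanations depend on restored Ldh activity. She should report a relative rescue in fixed γ lobes and start the crosses.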